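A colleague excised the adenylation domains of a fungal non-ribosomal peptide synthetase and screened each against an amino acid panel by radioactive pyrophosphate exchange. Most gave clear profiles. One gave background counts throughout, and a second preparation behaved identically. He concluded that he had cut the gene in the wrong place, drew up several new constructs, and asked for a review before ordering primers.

The primers should wait. Exchange labels ATP only when adenylation runs backwards, so a healthy domain with an effectively irreversible reaction can be silent in every preparation. Evidence for how often this occurs is thin, and irreversibility is an inferred explanation. He can check his own protein by capturing the forward product with hydroxylamine.

1. Keep the clear profiles, and rescreen only the silent domain, using the entire panel.
2. Prepare 300 µL reactions containing 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8. Include a no-amino-acid control and a no-enzyme blank for every substrate. Incubate for 16 hours at 30 °C.
3. Add an equal volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Centrifuge, then measure the iron-hydroxamate colour of the supernatant at 540 nm.
4. Subtract the matching blanks. Substrates that are themselves hydroxamates bind iron, so test those by mass spectrometry.
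5. Calculate relative activity as 100 × net signal / highest net signal. Provisionally assign the best substrate that clearly exceeds the control. Endpoints only rank candidates, so separate close ones by initial rates.
6. Incubate a construct containing the cognate phosphopantetheinylated thiolation domain with magnesium and about two equivalents each of amino acid and ATP. Its intact mass should rise by n × (amino acid mass − 18.01 Da), where n is the number of attached residues, normally one. Limiting substrate matters because some domains add several residues, concealing the single shift.
7. Compare the assignments with the peptide product, allowing that one domain may supply multiple residues.

If both assays are negative, he should then consider an absent substrate, misfolding or poor boundaries. Keeping the upstream condensation domain may stabilise a new construct.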